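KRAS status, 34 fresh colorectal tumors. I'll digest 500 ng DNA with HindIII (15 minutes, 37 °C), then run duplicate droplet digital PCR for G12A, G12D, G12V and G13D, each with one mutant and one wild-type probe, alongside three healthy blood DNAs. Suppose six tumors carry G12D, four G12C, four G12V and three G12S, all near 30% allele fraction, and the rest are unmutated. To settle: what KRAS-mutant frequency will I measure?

Template supply and droplet capacity come first. At about 3.3 pg per haploid genome, 500 ng contains roughly 150,000 KRAS copies. Divided among eight wells, that is about 19,000 copies per well, or one per droplet, with some 5,700 mutant copies at 30% allele fraction. Loading 500 ng into each well would approach saturation, but the divided digest is comfortably in range, and targeted mutations will far exceed the background in blood DNA.

The larger issue is probe coverage. G12D and G12V alter the second base of codon 12 and have matching probes. G12C and G12S alter the first base, so each has one mismatch to the wild-type probe and two to the mutant probes. These alleles will amplify but give little or no proper signal. The remaining 70% of copies will give a strong wild-type signal, so the tumors will not look like failed reactions. A 30% shortfall in copies is easily mistaken for loading variation. A dim, displaced droplet cluster may appear, but ordinary gating would not call it mutant.

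The measured frequency should be 10 of 34, or about 29%, comprising six G12D and four G12V tumors, with no G12A or G13D. The true frequency is 17 of 34, or 50%, because the four G12C and three G12S tumors will be scored as wild type. Adding G12C and G12S assays would recover all seven, while a broader codon 12/13 screen or sequencing would cover other variants. Otherwise, negatives should be reported only as negative for the four mutations tested.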